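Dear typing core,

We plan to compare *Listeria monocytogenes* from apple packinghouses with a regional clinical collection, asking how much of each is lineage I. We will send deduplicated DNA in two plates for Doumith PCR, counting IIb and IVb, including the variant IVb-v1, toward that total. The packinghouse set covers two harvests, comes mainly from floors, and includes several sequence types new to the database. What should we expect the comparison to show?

Dear colleague,

Your totals depend on a marker meaning the same thing in familiar and unfamiliar populations. A marker earns its reputation only among the things people have examined, and elsewhere it may pick out others. Mouse researchers meet this when they remove brain microglia using two supposedly distinctive genes and also lose lung macrophages, which express both.

In your plates, the population at risk of being swept in is lineage III. If it is, the packinghouse lineage I share will come out too high, and you could overstate the overlap with lineage I in patients. We can predict that direction, but the evidence is too thin to supply a correction factor.

Specifically, some lineage III strains possess ORF2819 and so type as IIb, and this lineage can make up a substantial part of a packinghouse collection. Our controls would pass, since the gene really is there. Please send the MLST profiles too. For new types two or more loci from every known one, we recommend a core-genome MLST neighbor-joining tree containing references from all four lineages. Until then, list any such IIb isolate as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."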